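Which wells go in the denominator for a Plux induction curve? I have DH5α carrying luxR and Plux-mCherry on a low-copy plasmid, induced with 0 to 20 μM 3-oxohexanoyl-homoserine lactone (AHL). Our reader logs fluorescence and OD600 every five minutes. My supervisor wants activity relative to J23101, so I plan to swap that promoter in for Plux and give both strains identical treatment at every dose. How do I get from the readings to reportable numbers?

Use J23101 wells that received no AHL, and use that same denominator for the whole curve.

Although J23101 is called constitutive, LuxR and AHL together can repress it. Expect a smaller effect from 10 nM to 1 μM, and possibly a loss of around three quarters at your top dose. A fractional loss r multiplies your answer by 1/(1 − r), so identical treatment could exaggerate that point four- to fivefold. The effect is promoter-specific, so taking a ratio does not remove it.

1. Build the reference with the same backbone, mCherry, ribosome binding site and promoter–reporter junction. Keep luxR in the same position to match its burden.
2. Give the test strain its dose series and the reference an equal amount of solvent. If AHL ever becomes unavoidable, use a reference without luxR and measure the cassette's burden separately.
3. Subtract backgrounds from fluorescence F and OD. Calculate S = (dF/dt)/OD and average over exponential growth.
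4. Calculate Relative Promoter Units as RPU = S(test at each dose)/S(solvent-only reference).
5. As a diagnostic, measure J23101 with and without LuxR, each with and without your working AHL dose. In the LuxR strain, calculate r = 1 − S(with AHL)/S(without AHL). This is where your identically treated culture belongs.
6. Run a PlacIQ reporter with LuxR alongside. If it stays steady and J23101 drops only with both components, the repression is specific. If both promoters fall, suspect a global effect. Normal growth excludes neither repression nor burden.
7. Repeat the check for any J23101, J23102 or J23104 elsewhere in your circuit, including upstream of luxR, since all three are susceptible.
8. Report the reference's LuxR and AHL status with your values.

The evidence is narrow and the mechanism is unknown. Your host and LuxR level may give a different effect, so measure it instead of applying my rough figures as corrections.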